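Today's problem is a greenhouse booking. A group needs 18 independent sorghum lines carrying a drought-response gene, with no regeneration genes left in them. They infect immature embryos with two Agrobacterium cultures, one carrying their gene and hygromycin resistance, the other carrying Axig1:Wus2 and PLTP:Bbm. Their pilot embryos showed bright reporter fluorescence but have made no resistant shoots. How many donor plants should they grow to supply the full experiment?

You may want to answer, "Many more," but look at the Wus2 promoter before you book anything. Axig1 is weak. It serves well when the cell making WUS protein is the cell that regenerates. These people need plants from neighbouring cells that received only the drought gene, so WUS must be plentiful enough to reach them. Otherwise the yield can be zero, however many embryos you dissect. Fluorescence tells you only that DNA arrived.

So first switch to a vector with the strong maize PLTP promoter driving both Wus2 and Bbm. Having it on Bbm alone appears insufficient. Mix nine parts trait culture with one part morphogene culture, select on hygromycin, and keep plants that PCR shows have the trait and lack the morphogenes.

Now we can budget. Assume 0.10 independent, morphogene-free events per embryo. Eighteen divided by 0.10 is 180 embryos, or 360 with a twofold margin. Divide by your usable embryos per donor plant. The promoter explanation is likely rather than proven, and yields vary, so revise the booking after your first batch.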